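Someone measuring engineered heart muscle would naturally regard a fluorescent calcium sensor as a spectator. But the sensor binds calcium throughout culture, and can partly restore force in tissue with a calcium-handling mutation, probably by reducing stress. The disease then looks milder than it is.

A microscopist may place the same trust in SiR-actin, a dye for the cell's filament skeleton. Even low doses can blister the surface of HeLa cells, probably because the dye holds filaments together. Whether function improves or suffers, the means of observation has helped produce the result.

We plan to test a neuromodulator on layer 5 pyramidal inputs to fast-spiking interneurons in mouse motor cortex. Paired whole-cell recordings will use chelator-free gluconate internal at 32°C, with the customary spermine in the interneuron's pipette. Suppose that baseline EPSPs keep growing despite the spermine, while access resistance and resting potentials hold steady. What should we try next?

Like the sensor and the dye, our pipette solutions act inside living cells. Here there are two points of contact, however, and spermine addresses just one process at one of them. Growth driven by the other pipette would persist, hiding inhibition by the neuromodulator or imitating enhancement.

In rat somatosensory layer 5A at room temperature, presynaptic dialysis nearly doubles EPSPs over 20–30 minutes without added chelator, apparently by raising release probability. The corresponding layer 2/3 input is stable, so for our synapse this is a lead that needs testing.

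Follow untreated pairs for 50 minutes, looking for declining failures and paired-pulse ratio. Then retain an interneuron for at least 45 minutes and patch a fresh connected pyramidal cell. Separately, retain the pyramidal cell and replace the interneuron. The partner whose replacement renews the growth is the likely source. Time the experiment from its break-in, wait for the measured plateau, and obtain 50–100 flat sweeps before applying the neuromodulator.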